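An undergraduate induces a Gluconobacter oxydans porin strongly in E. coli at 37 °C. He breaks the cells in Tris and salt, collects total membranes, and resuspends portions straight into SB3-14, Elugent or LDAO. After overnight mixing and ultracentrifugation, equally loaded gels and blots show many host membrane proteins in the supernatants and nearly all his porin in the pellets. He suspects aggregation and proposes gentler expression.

A porin's insolubility can reflect earlier sarkosyl treatment as well as its condition in the cell.

Question 1. When should that treatment be suspected?

Suspect it when extraction fails on a sarkosyl-washed pellet, and try untreated membranes before blaming folding.

Question 2. Could it explain his pellets?

No. His total membranes went straight into the extraction detergents and never met sarkosyl.

Question 3. How should he proceed?

Aggregation is a sensible working explanation, so he should follow his plan, lowering the temperature and inducer concentration and then repeating the extraction.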